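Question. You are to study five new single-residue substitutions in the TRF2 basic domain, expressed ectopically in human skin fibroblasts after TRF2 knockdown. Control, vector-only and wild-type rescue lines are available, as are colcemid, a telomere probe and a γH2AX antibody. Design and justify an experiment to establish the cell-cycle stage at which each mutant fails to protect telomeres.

Model answer. Two processes leave the same mark here, and the customary way to distinguish them is that one starts slowly. A delay, however, is a property of the molecules involved. Mutating one of them can change when the mark appears, as well as how much appears.

Mitotic deprotection usually requires about four hours of arrest, so metaphase foci at 2 h are normally attributed to interphase. A single TRF2 substitution can apparently shorten this requirement, and there is no telling beforehand which of the five might. Spreads alone would exaggerate such an allele's interphase defect at the expense of its mitotic one.

Interphase must therefore be observed directly for every allele. In each of three biological replicates, score 45 untreated nuclei, 15 metaphases after 2 h of 100 ng/mL colcemid, and 30 after 24 h. Validate the nuclear assay by showing that knockdown increases foci and wild-type rescue suppresses them. Within each assay and replicate, subtract the wild-type rescue mean from the mutant mean.

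An excess in nuclei shows an interphase defect, which may account for some or all of the 2 h foci. An excess confined to 24 h indicates deprotection that still needs prolonged arrest. An excess at 2 h with none in nuclei indicates accelerated mitotic deprotection.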